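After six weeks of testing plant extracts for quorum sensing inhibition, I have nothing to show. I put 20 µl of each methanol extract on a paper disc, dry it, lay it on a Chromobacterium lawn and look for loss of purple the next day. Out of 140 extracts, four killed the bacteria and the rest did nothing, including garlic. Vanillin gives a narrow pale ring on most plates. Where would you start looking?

I'd start with the assay's sensitivity. Your positive control gives only a narrow ring, and not on every plate, so a weaker inhibitor in a crude extract would be missed. Those 136 extracts aren't convincing negatives yet. Garlic tells you little, since its active sulfur compounds vary with preparation and can be lost on drying.

These are the causes I'd consider, likeliest first:

- Too little material reaches the cells. At 10 mg/ml, 20 µl is only 0.2 mg, and hydrophobic compounds barely diffuse from paper. Load repeatedly to 1 to 2 mg, use agar wells or, best of all, switch to broth.

- The lawn makes too much signal. A heavy wild-type inoculum can overwhelm partial inhibition, so seed soft agar with about 1% overnight culture and read as soon as it turns purple. If you use CV026, reduce the added C6-HSL to a level giving roughly half-maximal pigment.

- The extracts have lost activity. Evaporate below 40°C, store them cold and dark, and compare a few with fresh preparations.

The quickest test is a broth dilution series of vanillin, from about 50 to 1,000 µg/ml, alongside ten extracts at 0.1 to 2 mg/ml. Keep solvent at or below 1% and shake for 18 to 24 hours at 28 to 30°C. Pellet the cells, dissolve the violacein in DMSO and read the cleared liquid at 585 nm, with blanks for extract colour. Measure growth beforehand at about 720 nm, because violacein absorbs at 600.

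Include your four killers, diluted below their MICs, as killing can hide quorum sensing inhibition. Any photographs of those plates are worth checking for a cloudy, colourless ring outside the clear zone.

If vanillin clearly reduces pigment while sparing growth, rescreen the collection in broth. If it doesn't, try CV026 with limiting C6-HSL and a second control such as furanone C-30, at a sublethal dose, before spending more extract.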